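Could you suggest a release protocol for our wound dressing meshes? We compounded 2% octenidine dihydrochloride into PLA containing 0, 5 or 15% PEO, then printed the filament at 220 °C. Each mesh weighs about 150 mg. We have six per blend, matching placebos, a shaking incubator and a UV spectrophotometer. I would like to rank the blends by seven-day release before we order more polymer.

Rank them in 2 wt% Tween 20, made from 20 g Tween and 980 g water. Printing temperatures can sharply reduce octenidine's water solubility without destroying its activity. In water, all three blends might sit near zero, even if one can release nearly everything.

1. Put some neat drug through your compounding temperature and time, followed by five minutes at 220 °C. Determine its solubility, S, in the Tween solution at 37 °C. Include an unheated portion, since this effect is not widely documented.
2. Make the volume at least 3 × load / S. For your 3 mg load, 20 mL suffices only if S reaches 0.45 mg/mL.
3. Shake at 100 rpm and 37 °C. Exchange 1 mL for warm medium at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours.
4. Read at 280 nm using placebo blanks and standards in the same medium. Add back the drug removed in earlier samples and divide by measured content.
5. Extract the used meshes to account for the rest.

Run water and simulated wound fluid as well, because a wound will probably receive less than Tween draws out.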